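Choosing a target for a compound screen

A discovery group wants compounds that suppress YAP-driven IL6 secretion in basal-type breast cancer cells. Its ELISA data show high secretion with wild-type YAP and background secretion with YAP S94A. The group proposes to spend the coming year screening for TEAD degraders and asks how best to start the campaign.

First deplete the expressed TEAD paralogs together in cells carrying wild-type YAP. S94A cannot validate this target, because it also weakens SRF association, and removing TEAD may actually raise IL6. Evidence for that reversal is narrow, so check the screening line itself. Confirm that CYR61 and ANKRD1 decline, then divide YAP's gain in secretion over vector after knockdown by its gain with control shRNA. Proceed if the quotient approaches zero in healthy cells. If it is around one or greater, postpone the screen and test SRF depletion.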